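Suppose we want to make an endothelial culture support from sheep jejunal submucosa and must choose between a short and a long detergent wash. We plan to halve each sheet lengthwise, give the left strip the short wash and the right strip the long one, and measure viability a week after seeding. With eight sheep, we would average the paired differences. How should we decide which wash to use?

A reading arises from an animal, a position and a wash. In the simplest model,

viability = animal baseline + position effect + wash effect + noise.

Subtracting right from left removes the baseline and leaves

difference = (short − long) + (left − right) + noise.

Averaging over sheep shrinks only the noise. The position term stays, and if it is larger and opposite in sign, the wrong wash wins.

In decellularized pig jejunum, that term can be large, because endothelial cells can survive much better on the smooth region than on the adjacent wrinkled one, despite similar histology. In sheep this is a risk, with no known value to subtract.

Now give both washes to pieces from the same position. Position cancels too, leaving

difference = (short − long) + noise.

The design follows from this. Record each piece's side and texture, randomize both washes within every sheep and position, and average the day-7 differences separately by position, in case the wash effect varies. Choose the wash that wins in the tissue you will use.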